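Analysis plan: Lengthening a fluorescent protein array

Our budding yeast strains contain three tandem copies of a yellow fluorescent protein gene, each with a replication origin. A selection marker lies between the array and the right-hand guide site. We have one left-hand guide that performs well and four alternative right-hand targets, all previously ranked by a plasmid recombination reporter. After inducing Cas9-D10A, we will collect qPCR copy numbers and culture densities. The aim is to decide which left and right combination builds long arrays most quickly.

A quick ranking by solo performance would favor two strong guides and discard apparently inactive ones, potentially losing the best combination. Strong nicks on both sides can be less than additive, while a feeble nick can greatly enhance a strong one.

We will therefore classify guides by their individual rates in the finished constructs. The marker's added distance might weaken a target that looked strong on the plasmid. Our leading candidate will join the strong left guide to a right guide with about a third to half of its rate. Weak partners will remain in the comparison.

Each construct will receive no guide, either guide or both, in triplicate for three days. Rate will equal copy change divided by generations, with generations summed as log2(final density / initial density) across passages. Synergy will equal the paired rate divided by the summed solo rates. We will test interactions by two-way ANOVA with multiple-comparison correction.

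Absolute gain will determine the winner, because small denominators inflate synergy. With little prior evidence available, we will assume no optimal ratio.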